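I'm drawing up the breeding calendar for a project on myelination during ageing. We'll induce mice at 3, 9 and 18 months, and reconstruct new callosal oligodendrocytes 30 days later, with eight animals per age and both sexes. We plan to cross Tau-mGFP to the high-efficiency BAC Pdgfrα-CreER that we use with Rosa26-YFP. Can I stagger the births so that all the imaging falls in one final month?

That calendar postpones your first look at a new driver–reporter combination until every animal is committed. Clean labeling with one partner doesn't guarantee it with the next, since each reporter has its own expression pattern and ease of recombination.

Your driver is the Kang line, and with Tau-mGFP it can flood the callosum and wider CNS with GFP. You could wait over a year and a half and have nothing to reconstruct. Harvesting at day 7 or dropping to one tamoxifen dose is unlikely to rescue it. The evidence is sparse, and nobody has established which cells are labeled, though neurons are plausible.

Cross the reporter to the less efficient Rivers Pdgfrα-CreERT2, and put a pilot first on the calendar. Stain for GFP and PDGFRα at days 7 and 30, including vehicle and Cre-negative mice, and start the staggered breeding only once you can resolve individual cells. Expect a subset of progenitors among the labeled oligodendrocytes. Age a parallel Kang cohort without Tau-mGFP too, so that you can confirm changes in cell production by EdU and CC1 staining. Book at least 24 days of EdU water, at 0.2 mg/mL, starting on day 7, and check the labeled fraction of progenitors at each age, since older ones divide more slowly and incomplete labeling would undercount new oligodendrocytes.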